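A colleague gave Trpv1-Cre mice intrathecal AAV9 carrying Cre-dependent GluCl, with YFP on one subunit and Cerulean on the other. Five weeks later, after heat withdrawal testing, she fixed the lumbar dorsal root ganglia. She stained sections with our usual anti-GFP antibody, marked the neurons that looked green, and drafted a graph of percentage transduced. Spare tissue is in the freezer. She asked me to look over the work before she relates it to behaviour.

I would recount by RNAscope for the tags' mRNA. Delivered this way, tagged GluCl can be too scarce per neuron for reliable antibody scoring, so her percentage is probably low, though by an unknown amount. She should hybridise spare sections with an eGFP probe, which recognises both tags, and matching sections with a negative-control probe. A neuron counts if its intensity exceeds the negative-control mean plus two standard deviations. She also needs Cre-negative mice injected with the same viruses to measure leak. The graph will then show neurons containing mRNA for either subunit.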